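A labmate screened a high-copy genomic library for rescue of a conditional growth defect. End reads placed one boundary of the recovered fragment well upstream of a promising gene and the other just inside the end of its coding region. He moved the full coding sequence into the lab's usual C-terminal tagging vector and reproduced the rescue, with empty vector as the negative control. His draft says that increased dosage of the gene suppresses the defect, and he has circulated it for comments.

The boundary inside the coding region deserves attention first. With the native stop gone, ribosomes continue into plasmid sequence, making this a mutant allele however little is missing. The tagged subclone looks like independent confirmation, yet it changes the same end of the protein. Both could rescue for that reason, even if the wild type does nothing. Adding a western blot or an early stop mutant would leave this unresolved.

I would ask for these revisions.

First, define the library product. Obtain sequence across each junction, check the start and stop, and translate the fused frame until it terminates. State which residues were removed and which were appended.

Second, and most important, test the normal protein. Clone the entire gene from wild-type genomic DNA into the library backbone, with native promoter and 3′ UTR and no tag. Because rescue can depend on the medium, plate it together with the library isolate, tagged subclone and empty backbone. Similar rescue would justify the dosage sentence.

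Third, if that construct fails, retain the candidate and make two more with matching promoter and 3′ UTR. One should encode exactly the library product, and the other the whole protein plus an unrelated tail. When both work, suppression depends on a changed terminus without requiring a particular tail. When only the first works, separate its truncation from its extension and test each. When the first fails, reconsider the other DNA in the fragment and any regulatory sequence left out.

Fourth, if the protein is an enzyme, place established inactivating substitutions in the library isolate and in a subclone that suppresses. Rescue that vanishes without a drop in protein level requires catalysis.

Meanwhile, the draft should say, "The C-terminally tagged construct is sufficient for suppression." The final version should name the suppressing allele and leave the mechanism open, since an altered end might affect stability, regulation or binding.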